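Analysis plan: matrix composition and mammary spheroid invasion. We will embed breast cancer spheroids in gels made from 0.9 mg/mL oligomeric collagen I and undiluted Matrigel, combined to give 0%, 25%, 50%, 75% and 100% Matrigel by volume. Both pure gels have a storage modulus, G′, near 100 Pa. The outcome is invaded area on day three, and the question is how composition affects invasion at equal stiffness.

Measure G′ in triplicate for every blend, and compare as stiffness-matched only those that prove to match. Expect 25% Matrigel to hold near 100 Pa, but 50% and 75% to fall below both pure gels. Mixing dilutes both networks, and halving collagen lowers its modulus roughly four- to eightfold. Matrigel may also disrupt fibril connections while being too dilute to compensate. Report invasion in softened blends as confounded by ligands, stiffness and connectivity. Evidence for the dip's exact position is limited, so our own measurements will decide the grouping.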